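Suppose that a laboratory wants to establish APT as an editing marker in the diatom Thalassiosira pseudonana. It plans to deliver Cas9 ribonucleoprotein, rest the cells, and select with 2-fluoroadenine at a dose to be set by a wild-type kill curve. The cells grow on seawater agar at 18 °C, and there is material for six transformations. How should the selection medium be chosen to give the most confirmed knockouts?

The only cells available for preliminary tests differ from those that the medium must recover. Tests on a parent strain, even backed by metabolic reasoning, can exclude an ingredient that benefits fresh mutants.

Adenine is the candidate here, and rejecting it untested might cost enough colonies to make the marker seem useless. In another diatom, Phaeodactylum tricornutum, 5 µg/ml adenine substantially improves APT knockout recovery on 10 µM 2-fluoroadenine while selection stays effective. It does so despite harming wild-type cells and despite the knockouts' lack of the salvage enzyme. Since the mechanism is unknown, a benefit in Thalassiosira is only a suspicion.

The laboratory should settle it directly. Once the drug dose is set, it should split a transformation equally between plates with and without adenine, starting at 5 µg/ml, and plate guide-free cells on both. After genotyping both alleles, it should compare confirmed knockouts per cell plated. It should adopt adenine if that yield rises and the controls remain clear.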